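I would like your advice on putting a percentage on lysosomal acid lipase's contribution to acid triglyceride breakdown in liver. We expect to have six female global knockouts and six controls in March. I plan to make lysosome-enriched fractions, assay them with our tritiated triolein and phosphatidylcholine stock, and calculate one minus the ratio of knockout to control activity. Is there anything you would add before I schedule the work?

Your calculation would give a share close to zero, and that would mislead you. With only phosphatidylcholine (PC) in the emulsion, the genotypes nearly match, even though blocking lysosomal acid lipase with Lalistat 2 cuts control activity to about a quarter.

Estimate the share within each control animal. Split its fraction between vehicle and 20 µM Lalistat 2, subtract blanks, and calculate 100 × (1 − inhibited rate/vehicle rate). Treat the knockouts likewise, expecting the drug to spare their activity.

Also make a second emulsion in which phosphatidylinositol replaces a quarter of the PC by moles, keeping total phospholipid at 45 µM and triolein at 300 µM. This negatively charged mixture favours the enzyme and will show that your knockouts are deficient. Run both emulsions at pH 4.5 and 37 °C for an hour, with 50 µg of protein per tube. Compare lysosomal markers by blotting, as the mutant fractions will be less enriched.

The percentage depends on the emulsion, so report the Lalistat-sensitive share for each one, with its composition stated alongside.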